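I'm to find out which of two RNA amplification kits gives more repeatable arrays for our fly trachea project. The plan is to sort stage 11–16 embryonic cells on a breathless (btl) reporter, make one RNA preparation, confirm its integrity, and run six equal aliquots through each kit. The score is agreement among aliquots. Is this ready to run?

Degradation during the sort is the obvious fear, but the integrity check will catch that before we spend any kit.

I pause longer over letting one marker choose the cells. If other cell types carry it, their properties get assigned to the target. In retinal cultures, support cells that stain for a neuronal marker can pass for regrowing nerve fibers. My sort will be mixed too, since btl labels amnioserosa, lateral ectoderm and endoderm as well as trachea and midline. I couldn't call its profile tracheal, even after subtracting midline.

To mislead me, though, the mixture must either be attributed to one tissue or differ between my groups. I'm attributing nothing, and all twelve aliquots come from one tube. Both kits receive the same transcripts, whichever cells made them. I'll book the sorter and run it as written.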